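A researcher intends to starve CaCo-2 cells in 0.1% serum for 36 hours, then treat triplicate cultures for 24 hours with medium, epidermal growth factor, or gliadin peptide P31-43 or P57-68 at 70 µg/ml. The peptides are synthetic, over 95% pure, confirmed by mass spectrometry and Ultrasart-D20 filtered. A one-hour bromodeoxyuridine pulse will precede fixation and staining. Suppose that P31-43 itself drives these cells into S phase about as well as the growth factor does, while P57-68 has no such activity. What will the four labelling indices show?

A one-hour bromodeoxyuridine pulse labels the cells that are in S phase at the end of treatment. Cells stimulated after starvation should be replicating at around 24 hours, so the timing is suitable. CaCo-2 cells arrest incompletely in low serum, which will leave some background labelling. That would hide a response only if proliferation were already near its maximum, which is unlikely after 36 hours in 0.1% serum.

Endotoxin deserves consideration because neither peptide purity nor mass spectrometry excludes it. To distort the pattern, however, it would have to survive preparation and stimulate these cells appreciably. Chemical synthesis introduces little, Ultrasart-D20 filtration is designed to remove it, and CaCo-2 cells respond poorly to lipopolysaccharide because they express little TLR4 and MD-2. Any contamination shared by the preparations would also show up with P57-68. It is therefore an implausible source of a response on the scale of a growth factor's.

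The four indices should fall into two pairs. Medium and P57-68 will give similar baseline values above zero, while epidermal growth factor and P31-43 will give clearly higher values, close to each other. The increase with P31-43 can reasonably be attributed to the peptide.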